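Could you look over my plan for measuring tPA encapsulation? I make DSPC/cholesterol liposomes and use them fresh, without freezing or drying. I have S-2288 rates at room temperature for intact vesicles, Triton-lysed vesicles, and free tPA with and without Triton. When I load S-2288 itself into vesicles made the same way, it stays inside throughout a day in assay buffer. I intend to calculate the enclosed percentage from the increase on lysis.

Your calculation suits these vesicles. It goes wrong when substrate reaches enclosed enzyme, as can happen in reconstituted freeze-dried echogenic liposomes. There, one measures the activity that survives excess PAI-1 instead. Findings on that permeability are mixed, so each formulation needs checking, and your retention test does that job. S-2288 does not cross your membranes over the time of an assay, so the intact rate represents external tPA.

1. Take blank-corrected initial slopes from dilutions where rate is proportional to concentration.
2. Divide the free tPA rate with Triton by its rate without Triton to obtain the detergent factor.
3. Divide your lysed rate by that factor. This matters because any stimulation by Triton would otherwise be counted as cargo.
4. Calculate **100 × (corrected lysed rate − intact rate)/corrected lysed rate**.

Make sure lysis is complete, since DSPC/cholesterol membranes can resist Triton at room temperature. The corrected rate should level off as you increase the detergent. Then report the result as the enclosed percentage of active tPA, with its spread across independent preparations.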